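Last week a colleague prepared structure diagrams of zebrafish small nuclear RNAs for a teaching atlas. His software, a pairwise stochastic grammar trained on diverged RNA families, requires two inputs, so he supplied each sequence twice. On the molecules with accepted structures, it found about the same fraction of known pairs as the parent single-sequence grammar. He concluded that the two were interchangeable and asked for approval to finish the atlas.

Review: The check measured only sensitivity, which cannot show whether false pairs were added. Matching sensitivity is exactly what we would expect if the duplicated inputs were causing overprediction. Training on diverged sequences seems to teach these grammars to associate conservation with pairing, and a duplicate makes every loop look perfectly conserved.

He should return to the existing outputs and divide correct pairs by predicted pairs for each program, counting one copy of each target. This is positive predictive value (PPV). A loss approaching ten points would be unsurprising, and could mean up to about a fifth more pairs drawn with no more of them right. He should also divide sensitivity by PPV to obtain predicted pairs per reference pair. If duplication raises that number, the model is overcalling. Support for the effect is limited to a narrow set of short RNAs, so this rescoring matters for his molecules.

For the atlas, he should use partners of roughly 55–80% identity, or the single-sequence grammar when he has only the zebrafish sequence. The duplicated runs belong among the controls.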